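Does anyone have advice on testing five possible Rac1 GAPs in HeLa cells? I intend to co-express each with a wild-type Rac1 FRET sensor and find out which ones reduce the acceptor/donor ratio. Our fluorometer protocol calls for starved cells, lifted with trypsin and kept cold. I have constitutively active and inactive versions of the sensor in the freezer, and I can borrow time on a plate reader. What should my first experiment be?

The usual approach is to harvest everything and compare each GAP with sensor alone, but that assumes the harvested cells still have signal to lose. For a wild-type TC10 sensor in HEK293T cells, they don't. It reads close to fully active in fixed, attached monolayers and at baseline after starvation, trypsinization and chilling, so even a good GAP would appear to do nothing in the cuvette.

That drop isn't established for Rac1 in HeLa, so your first experiment should locate your own baseline.

1. Transfect the wild-type, constitutively active and inactive sensors separately, making two sets. Grow the set for plate reading on poly-L-lysine.
2. After 48 hours, fix that set where it sits, without starvation, using 1.0% formaldehyde in PBS for 15 minutes. Give it two PBS washes and read the plate at once.
3. Also at 48 hours, move the other set into serum-free medium with 2.0% bovine serum albumin for 6 hours. Rinse with PBS, trypsinize briefly, take the cells up in cold PBS and leave them unfixed on ice until the cuvette reading.
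4. Divide acceptor emission by donor emission for every sample. Within each preparation, the active mutant marks the ceiling and the inactive mutant marks the floor. See where wild type lies between them.

The reading that matters most is suspended wild type against the suspended inactive mutant, because that gap is all the room a GAP would have. It describes the entire preparation, including serum history and temperature, so keep those the same when you add your five candidates. Then look for ratios below an identically handled sensor-only control.

If suspended wild type stays well above its floor, go ahead with your fluorometer protocol. Otherwise, test the five in attached, unstarved cells.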